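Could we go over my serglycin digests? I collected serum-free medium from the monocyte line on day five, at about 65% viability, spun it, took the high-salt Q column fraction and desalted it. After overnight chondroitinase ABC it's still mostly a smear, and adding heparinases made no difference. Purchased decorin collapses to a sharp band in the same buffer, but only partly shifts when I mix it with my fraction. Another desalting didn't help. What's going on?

My best bet is DNA from dead cells inhibiting the chondroitinase. At 65% viability there will be plenty, and it elutes from Q in high salt and survives desalting. Your decorin mixing result also points to something in the fraction interfering.

The causes I'd consider, in order, are:

- Nucleic acids are inhibiting the enzyme. Treat with Benzonase at about 100 U/mL in low-salt Tris, pH 8, with 2 mM MgCl2 for an hour at 37 °C, then remove the fragments on a 30 kDa filter.
- There is more glycosaminoglycan than you think, competing with decorin. Measure it by DMMB after nuclease treatment, since DNA interferes, then use less sample or five times more enzyme.

To tell them apart, repeat the decorin mix with untreated fraction, nuclease-treated fraction and untreated fraction plus extra enzyme. Rescue by nuclease implicates nucleic acids, while rescue only by extra enzyme suggests overload. If neither works, repurify on Q with a salt gradient and test individual fractions.

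If decorin collapses but serglycin still smears, blot for the core or CS stubs, since the remaining smear may be other material or heterogeneous glycosylation.

Next time, harvest at 24 to 48 hours, above 90% viability, and add nuclease before the column.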